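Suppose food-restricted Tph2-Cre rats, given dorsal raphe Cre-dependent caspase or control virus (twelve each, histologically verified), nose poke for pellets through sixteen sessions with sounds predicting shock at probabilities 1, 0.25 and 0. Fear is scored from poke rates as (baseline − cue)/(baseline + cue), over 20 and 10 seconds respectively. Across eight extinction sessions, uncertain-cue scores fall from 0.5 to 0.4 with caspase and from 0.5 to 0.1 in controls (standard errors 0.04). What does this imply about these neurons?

What this score physically registers is poking during the sound relative to poking just before it. Because it uses rates, the unequal windows create no offset, and a rat ignoring the cue scores about zero. Converting the numbers, I find that both groups start by poking at a third of baseline, with controls recovering to about 82% and caspase rats to only 43%.

Could something other than fear produce that gap? Serotonin loss can alter appetite, activity and impulsivity, but a general change in poking scales both rates and cancels. To turn 0.1 into 0.4, baseline poking would have to nearly double without cue poking following, and do so only during extinction, since the starting scores match. The raw rates would show that, but I think it unlikely.

I also wonder whether the lesioned rats were simply more afraid to begin with. Both groups start at 0.5, well below the ceiling of 1, so there was room to see greater fear. If these neurons contributed nothing to extinction, I would expect both groups to approach 0.1. Instead they finish 0.3 apart, roughly five standard errors of the difference.

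I conclude that dorsal raphe serotonin neurons are needed for normal extinction of fear to the uncertain cue, while acquiring and expressing that fear survive their depletion. This fits a role in learning from omitted shocks, although a permanent lesion cannot show whether they signal the omission itself or help retain and express the new learning.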